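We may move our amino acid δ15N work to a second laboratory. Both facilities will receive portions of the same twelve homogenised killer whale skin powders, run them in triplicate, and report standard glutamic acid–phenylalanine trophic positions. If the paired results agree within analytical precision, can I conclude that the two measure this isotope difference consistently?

A conversion calibrated on other animals can miscount feeding steps when the enrichment per step differs, and yours may well place these whales near 2. For an ecological question, I'd suggest proline, TP = 1 + (Pro − Phe − 3.1)/4.5. It is credible in Norwegian killer whale skin, but has mixed support elsewhere and needs checking against documented diets.

That bias matters only when the number is read as diet, though. Both facilities get identical powder and apply identical arithmetic, so whale physiology can't separate their results, and the equation rescales disagreement and analytical precision equally. So yes, compare the pairs as planned, and take agreement as evidence that they measure Glu − Phe consistently.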